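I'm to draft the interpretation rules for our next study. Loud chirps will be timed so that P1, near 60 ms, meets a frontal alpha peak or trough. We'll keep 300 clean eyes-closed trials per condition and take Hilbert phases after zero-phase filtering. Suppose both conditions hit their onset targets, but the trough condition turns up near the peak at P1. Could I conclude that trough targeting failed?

Too few trials would be the first suggestion, but 300 should give stable means. I'm more bothered that my reading at one latency depends on signal recorded afterward. An oscillation mixed with a later waveform behaves like a sum of arrows: if they agree, the direction hardly moves, and if they oppose, the sum shrinks and then flips once the newcomer dominates.

That is probably what the evoked response does to trough trials. With sounds like ours, zero-phase estimates can finish roughly 40° apart when causal ones are 170° apart. I'd be blaming the timing for something the analysis can produce.

My rule will say that convergence at P1 can follow correct onset phases and doesn't establish failed targeting. We'll assess targeting at onset and report P1 phase from the endpoint-corrected Hilbert transform, using raw data ending at P1 and a causal band of 0.75–1.25 times alpha frequency. We'll also plot both estimates over time, looking in the trough condition for the amplitude dip and abrupt swing that leakage should leave in the zero-phase trace.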